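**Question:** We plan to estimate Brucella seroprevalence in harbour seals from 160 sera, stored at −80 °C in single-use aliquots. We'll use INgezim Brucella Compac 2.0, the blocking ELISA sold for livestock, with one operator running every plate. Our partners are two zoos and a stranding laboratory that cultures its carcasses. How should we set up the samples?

**Best answer:** Freeze-thaw damage is the usual concern with an archive, but your single-use aliquots take care of that.

I'd think harder about using a test that scores a loss of signal on material it wasn't calibrated for. Such a test credits its target with anything that gets in the detector's way. The maker's settings keep that background under the threshold in the intended samples, and promise nothing about others.

Here, whatever in seal serum hinders the kit's antibody will count as Brucella antibody, so your prevalence could come out too high. In dolphins it does. At the 40% cut-off, this kit calls roughly a quarter of uninfected animals positive at 1:5 and about 7% at 1:10, probably through nonspecific or cross-reactive blocking. The provisional dolphin setting is 1:20, since 1:40 starts to lose infected animals.

For seals that is only grounds for suspicion, so titrate before adopting any dilution. Ask the stranding laboratory for sera from culture-confirmed seals. Ask the zoos for dozens from seals with no wild contact, no compatible illness and previous negative serology. Stranded animals of unknown status won't do as negatives.

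Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40. Among the dilutions giving no false positives, take the one that detects the most confirmed cases, and check it on independent reference sera if you can before running the survey.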